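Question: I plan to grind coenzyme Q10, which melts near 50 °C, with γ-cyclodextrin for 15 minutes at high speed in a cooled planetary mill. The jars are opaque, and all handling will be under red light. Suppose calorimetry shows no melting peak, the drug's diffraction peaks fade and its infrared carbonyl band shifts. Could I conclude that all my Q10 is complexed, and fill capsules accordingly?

Best answer: Most people would worry about photodegradation, but your jars and lighting take care of that.

My concern is that all three observations could follow from one event, the disappearance of the original crystals. When tests share a blind spot, their agreement adds much more confidence than information. Two antibody-based maps of a protein's DNA binding can miss the same occupied sites, possibly because other proteins block access, so the second map merely repeats the error.

Your instruments could likewise give the same report for included Q10 and for a partly degraded amorphous mixture. You would then overestimate the content and underfill the capsules.

With lipoic acid, another fragile, low-melting compound, brief thermostated milling with cyclodextrin can remove about 40% of the drug while all three signs look encouraging. Heat and shear at the ball impacts are probably responsible. That evidence is narrow, so for Q10 it is only a suspicion.

Settle it by extracting several portions of fresh powder and measuring intact Q10 by HPLC, with an unmilled mixture as an extraction control. If recovery is low, extract for longer and assay rinses of the jar and balls. Divide your target dose by the measured loading to get the fill mass. If much is missing, compare spray-drying and freeze-drying by recovery before making any capsules.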